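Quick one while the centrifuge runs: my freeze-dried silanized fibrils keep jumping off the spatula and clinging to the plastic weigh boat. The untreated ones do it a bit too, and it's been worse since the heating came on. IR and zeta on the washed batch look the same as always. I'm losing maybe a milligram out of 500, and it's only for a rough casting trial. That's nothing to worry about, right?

Right, it's just static. Freeze-dried fibrils are light and charge easily, and the heating has dried the air. With IR and zeta unchanged and only 0.2% lost, carry on with the casting trial.

If it gets annoying, use an aluminium pan and a metal spatula, or an antistatic gun if there's one by the balance.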